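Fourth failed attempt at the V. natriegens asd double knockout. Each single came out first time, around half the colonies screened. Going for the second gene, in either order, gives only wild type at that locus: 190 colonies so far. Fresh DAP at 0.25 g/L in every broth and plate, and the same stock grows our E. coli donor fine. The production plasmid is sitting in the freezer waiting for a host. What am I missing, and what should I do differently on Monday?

My best bet is that added DAP doesn't rescue the double mutant, so only wild type survives. Assuming the production plasmid expresses asd constitutively, put it into a single mutant on Monday, then delete the second gene while selecting for the plasmid. Use homology arms and any guide target absent from the plasmid, select the deletion with a different resistance marker, and screen with primers outside the arms, since complemented mutants won't need DAP.

V. natriegens may import too little DAP to build its cell wall, though that is unproven. Your donor proves the stock is good, but not that Vibrio imports it, and each single still makes its own. Run an empty-vector control on DAP alongside: deletions only with complementation point to failed rescue rather than failed editing.

Asd also supplies lysine, threonine, methionine and Vibrio polyamine synthesis, but rich medium should cover the amino acids. More supplements or another editing method are unlikely to help.

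If you need a reusable host, delete with asd on a curable helper plasmid, then introduce the production plasmid before curing the helper. Before planning on a plasmid-free host, shut off a tightly regulated asd copy in the mutant and test rescue with up to 1 g/L DAP. Include lysine at 50 mg/L and threonine and methionine at 200 mg/L, try 0.1 mM norspermidine, and allow three days at 30 °C.

If complementation also stalls, switch to thyA selection, growing the mutant on 100 to 200 mg/L thymidine and producing in thymidine-free medium.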